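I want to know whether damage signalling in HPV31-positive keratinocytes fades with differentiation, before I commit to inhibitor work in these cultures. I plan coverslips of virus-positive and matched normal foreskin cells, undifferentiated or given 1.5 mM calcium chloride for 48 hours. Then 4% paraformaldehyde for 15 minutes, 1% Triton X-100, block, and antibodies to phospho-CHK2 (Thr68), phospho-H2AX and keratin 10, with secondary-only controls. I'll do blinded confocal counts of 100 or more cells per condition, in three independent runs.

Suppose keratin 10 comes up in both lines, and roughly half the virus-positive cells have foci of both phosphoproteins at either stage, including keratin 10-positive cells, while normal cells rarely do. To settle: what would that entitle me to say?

Your antibodies report phosphorylated epitopes, so consider what else could produce those foci. Replication stress in cycling cells can generate phospho-H2AX, and a calcium-treated culture may retain undifferentiated cells. Those could mimic persistence in a bulk measurement, but you would be seeing foci in keratin 10-positive cells themselves. If signalling faded with differentiation, those cells should resemble the normal ones.

Nonspecific staining or apoptosis could also contribute, and secondary-only controls cannot test primary antibody specificity. However, an artefact would have to produce foci with two antibodies in half the virus-positive cells while sparing identically processed normal cells. That is unlikely, and apoptosis usually gives ring-like or pan-nuclear phospho-H2AX with recognisably abnormal nuclei.

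You could therefore say that HPV31-positive keratinocytes show elevated damage signalling, marked by CHK2 and H2AX phosphorylation, which persists in differentiating cells after 48 hours in calcium, with no evident fall in the proportion of positive cells. That supports going ahead with the inhibitor work. The claim covers early differentiation and the frequency of positive cells, while the kinase responsible and its importance for viral replication are what your inhibitors will test.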